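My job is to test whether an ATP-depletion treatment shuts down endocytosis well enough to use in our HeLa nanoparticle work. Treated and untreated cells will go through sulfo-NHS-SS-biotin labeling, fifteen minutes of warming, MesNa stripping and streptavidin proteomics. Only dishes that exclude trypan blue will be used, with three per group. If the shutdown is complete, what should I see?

Leaky, dying cells are the first thing anyone would suspect, but the dye criterion deals with those. I'm less comfortable with expecting a zero from an assay that starts with everything tagged and then takes the tag away. Its lowest possible reading is set by how well the removal works.

If untreated cells internalize 5% and MesNa leaves 2% of the surface label, perfect inhibition would still show nearly 30% of the untreated signal. I could reject a good treatment, or invent an ATP-independent route, because surface biotin looked like cargo.

So I should expect the level of never-warmed, stripped cells, whatever that is here. Other labs' figures conflict, from under 0.1% to about 2%, and I'll measure mine together with uptake first. If it crowds the signal, I'll try 25–50 µg/mL free streptavidin on cold, intact cells for 30 minutes, see that internal staining is unharmed, and wash five times before lysis. Each group gets its own identically processed never-warmed control, subtracted peptide by peptide before I calculate inhibition.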